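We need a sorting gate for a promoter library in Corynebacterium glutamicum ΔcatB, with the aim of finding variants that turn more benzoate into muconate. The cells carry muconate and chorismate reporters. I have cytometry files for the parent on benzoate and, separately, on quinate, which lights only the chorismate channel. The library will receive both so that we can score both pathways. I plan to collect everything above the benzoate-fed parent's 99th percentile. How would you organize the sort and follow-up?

Set the gate using parent cells fed the library's exact mixture. Quinate cannot supply muconate in this strain, but it boosts the benzoate-driven signal even at 0.1 mM. Your proposed gate could therefore fill the collection tube with unimproved cells.

Before sorting, grow replicate parent cultures with neither compound, each alone and both, using unsaturating benzoate and monitoring growth. Calculate E = (F_mix − F_quinate)/(F_benzoate − F_unfed) from mean muconate fluorescence. A value convincingly above 1 confirms amplification. Take your percentile directly from the mixture's distribution, since E describes only means.

Retest recovered clones under all four feeds, because some may merely respond more strongly to quinate.

For a cleaner screen, consider a ΔqsuB host. The boost requires QsuB, which channels quinate carbon toward protocatechuate, whereas dropping the chorismate reporter leaves it intact. Verify that E returns to 1 and recalibrate both channels, expecting a stronger chorismate response.

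Finally, rank hits by HPLC. The quinate effect is established only for fluorescence in rich medium, so brighter cells may not make more muconate.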